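In freshly injured zebrafish retina, immune cells lacking the macrophage reporter are easily dismissed as something else. Yet many look like macrophages, and may have turned the reporter down or been slow to express it.

Likewise, isolating neutrophils from blood makes them release the enzyme by which some analysers recognise them, so some get counted as monocytes. Both labels work well until the cells are disturbed.

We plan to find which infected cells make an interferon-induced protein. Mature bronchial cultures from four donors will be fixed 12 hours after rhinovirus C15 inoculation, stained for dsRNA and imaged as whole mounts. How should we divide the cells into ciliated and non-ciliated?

Here too, identity is assigned after a disturbance that could erase its sign. Infection corresponds to injury or isolation, and the ciliary tuft to the lost label, so ciliated cells' responses could be credited to another type.

By 12 hours, infected ciliated cells can lose apical acetylated α-tubulin while retaining the lineage transcription factor FOXJ1. Labs' results are mixed, so the procedure includes a check.

1. Stain FOXJ1 and nuclei alongside dsRNA and your protein, adding conjugated anti-acetylated tubulin last.
2. Set thresholds on donor-matched mock cultures.
3. Call FOXJ1-positive cells ciliated, and record tubulin separately as apical, dispersed or absent.
4. Compare how often FOXJ1-positive cells lack tufts in infected and mock cultures. An excess with infection favours damage over immaturity.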